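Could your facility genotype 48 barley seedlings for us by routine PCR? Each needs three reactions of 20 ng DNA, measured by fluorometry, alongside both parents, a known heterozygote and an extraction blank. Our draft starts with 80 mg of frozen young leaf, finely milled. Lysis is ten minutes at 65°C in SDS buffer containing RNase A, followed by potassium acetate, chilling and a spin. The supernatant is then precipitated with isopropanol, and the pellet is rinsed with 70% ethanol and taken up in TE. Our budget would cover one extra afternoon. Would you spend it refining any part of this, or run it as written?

A band on the gel shows that amplifiable template carrying a particular allele was in the tube. For that to give a seedling's genotype, the extraction has to supply enough DNA, the DNA has to amplify, and it has to come from that seedling.

Three reactions need only 60 ng in total. Finely milled young barley leaf ordinarily yields micrograms from 80 mg, so even poor recovery leaves a wide margin. Barley has a large genome, but 20 ng still contains a few thousand copies of a single locus, which is ample for routine PCR. Residual RNA could inflate an absorbance reading, particularly if the RNase works imperfectly in hot SDS, but fluorometry with a double-stranded DNA dye is largely insensitive to it. Shearing during milling also matters little, since the fragments will remain much longer than ordinary amplicons.

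Amplification could suffer from carried-over detergent, polysaccharides or phenolics. However, potassium acetate and chilling precipitate the SDS along with much of the protein and polysaccharide, and the ethanol rinse removes residual salt. Young barley leaf is an undemanding tissue, and bringing the extract down to 20 ng per reaction dilutes what remains, including the EDTA in the TE. An organic extraction or column would add purity that this assay is unlikely to need.

The remaining step is from bands to genotypes, and your controls address it. The parents show what each allele looks like, the heterozygote shows that both can be detected together, and the extraction blank reveals contamination of shared reagents. An occasional failed sample can be repeated from the surplus DNA for less effort than optimizing the method beforehand. We would run the protocol as written and leave the afternoon unspent.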